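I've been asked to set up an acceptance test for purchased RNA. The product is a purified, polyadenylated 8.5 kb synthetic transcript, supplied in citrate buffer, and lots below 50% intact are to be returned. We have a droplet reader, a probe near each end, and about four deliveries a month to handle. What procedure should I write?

I'll be holding a fixed threshold against a number that depends on my own chemistry as well as their product. If a molecule has to be rewritten before I can see it, whatever the rewriting omits gets charged to the molecule. In this case reverse transcriptase does the rewriting, and any end that it misses or disconnects counts as a manufacturing defect. The bias runs towards returning good lots.

I can't deduce the best workflow from that alone. What is known is that, around this length, making cDNA in a tube with hexamers or oligo(dT) can lose half the linkage or more, enough to fail an acceptable delivery. One-step RT-ddPCR can get close to electrophoresis for two regions on purified synthetic RNA.

I'll therefore partition the RNA itself, reverse transcribe inside the droplets, and Poisson-correct the linkage to discount ends that meet by accident. One-step can undercount too, and nobody knows why labs' results conflict. Before judging any delivery, I'll split a reference lot between electrophoresis and droplets, and adopt the procedure only if the intact fractions agree closely enough for our cutoff.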